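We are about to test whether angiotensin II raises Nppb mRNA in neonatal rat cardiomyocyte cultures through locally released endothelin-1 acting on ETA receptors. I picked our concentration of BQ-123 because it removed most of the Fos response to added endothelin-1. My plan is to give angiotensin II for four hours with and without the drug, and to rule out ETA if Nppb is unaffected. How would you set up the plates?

Choose the BQ-123 concentration by its ability to block Nppb induction by endothelin-1. Nppb might saturate at far less peptide than Fos does, in which case you could lose most of the Fos signal and see no change in Nppb, even with ETA driving both.

On the first plate, measure Nppb at four hours across endothelin-1 dilutions running from its plateau down to no response. Competitive blockade leaves an effective ligand concentration of L/(1 + B/K), where L is endothelin-1, B is BQ-123 and K is the drug's dissociation constant. Aim for the bottom of that curve.

On the second, apply a fully inducing peptide dose that covers plausible local release, and find a nontoxic BQ-123 concentration that keeps Nppb near baseline.

On the third, cross vehicle, angiotensin II and endothelin-1 with the presence or absence of drug. Back this up with Edn1 knockdown, checking peptide in lysate and medium, because partial depletion may have no effect.

Unchanged Nppb argues against ETA involvement only if the endothelin-1 control is blocked. Otherwise, report the question as unresolved.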